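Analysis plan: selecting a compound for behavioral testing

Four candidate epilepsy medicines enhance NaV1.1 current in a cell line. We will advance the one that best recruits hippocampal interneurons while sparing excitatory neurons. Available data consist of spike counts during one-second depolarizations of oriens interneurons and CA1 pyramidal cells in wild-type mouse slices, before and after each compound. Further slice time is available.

Ranking will use synaptically evoked spike probability, since flat step counts can make pyramidal cells look falsely spared. With inhibition unblocked, we will titrate Schaffer collateral shocks to 50% firing in each cell, lock the intensity, and measure the change after compound relative to time-matched vehicle. Near threshold, small voltage gains become extra spikes.

We anticipate increases in both populations and will favor the largest interneuron gain with the smallest pyramidal gain. Because that expectation comes from Hm1a, we will run it at 50 nM as a reference.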